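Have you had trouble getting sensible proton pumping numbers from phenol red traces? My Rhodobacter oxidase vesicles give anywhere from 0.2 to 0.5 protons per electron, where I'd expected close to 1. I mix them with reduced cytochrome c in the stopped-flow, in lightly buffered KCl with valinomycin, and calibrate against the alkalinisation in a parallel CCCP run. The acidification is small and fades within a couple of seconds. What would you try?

Low ratios are common in this assay, and a small acidification that fades so quickly most likely means protons are returning while you measure. Any oxidase in open or very leaky vesicles also consumes protons and cancels the signal: just a quarter of the turnover occurring there turns a true 1 into 0.5.

First measure the respiratory control ratio, comparing the rate with valinomycin plus CCCP against no ionophores. Below about 3, work on the vesicles. At 5 or more, start with the second item.

1. The vesicles may be leaky or contain unincorporated enzyme. Extend detergent removal with fresh Bio-Beads or more dialysis, aim for about one oxidase per vesicle or fewer, and remove free enzyme by flotation.

2. You may be running too many turnovers, building a pH gradient that drives backflow. Try about 5, 10 and 20 cytochromes c per oxidase and extrapolate the ratio towards zero turnover. Keep 50 to 100 mM HEPES inside, and exchange the outside into about 50 µM buffer, osmotically matched, near pH 7.4.

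3. Charge compensation may be inadequate. Have about 50 mM potassium on both sides, preincubate with valinomycin, and titrate it from 0.5 to 5 µM.

4. The optical signal may be contaminated. Read phenol red at the cytochrome c isosbestic point near 557 nm, located on your instrument without dye. Follow oxidation at 550 nm and compare protons with electrons over the same early interval, since peak height underestimates pumping.

5. Mixing may shift the pH. Desalt the cytochrome c thoroughly to remove reductant, match both syringes just before loading, and subtract a shot with protein-free liposomes.

Your calibration is sound in principle, as the CCCP run should consume one proton per electron, but check it against a known HCl addition. If the ratio stays low with tight vesicles, cross-check with a pH electrode and check the subunit III content, since its loss can reduce pumping.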